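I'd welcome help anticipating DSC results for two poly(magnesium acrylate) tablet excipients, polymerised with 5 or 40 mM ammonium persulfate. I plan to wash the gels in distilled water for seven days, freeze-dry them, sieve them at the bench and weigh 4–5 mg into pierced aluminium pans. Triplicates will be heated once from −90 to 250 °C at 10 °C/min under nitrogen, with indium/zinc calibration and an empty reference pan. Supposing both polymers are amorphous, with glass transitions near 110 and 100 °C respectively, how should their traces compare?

Both traces will probably be dominated by a broad water-loss endotherm, and you are unlikely to resolve the glass transitions at 110 and 100 °C with this single heating.

Poly(magnesium acrylate) is a hygroscopic ionic polymer. Freeze-drying leaves water bound to its magnesium and carboxylate groups, and the powder will take up more during sieving and weighing. In a pierced pan, that water evaporates over roughly 40–170 °C, right across the region you want. As a rough estimate, 10% moisture would absorb about 230 J per gram of sample, whereas a glass transition is only a baseline step of a few tenths of a joule per gram per degree. Water also plasticises the polymer, so the transition shifts as the sample dries. Differences in the endotherm's position or area would mainly reflect water content and binding, and should not be read as a difference in glass transition or as melting. Triplicates will simply reproduce the interference.

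Use a heat–cool–heat programme. First dry the sample in the pan under nitrogen, perhaps at 150–170 °C, using thermogravimetry to choose conditions that reach constant mass without decomposition. Then cool and reheat without removing it. If your assumed values describe the dry polymers, the second heating should show small steps near 110 °C for the 5 mM material and 100 °C for the 40 mM material, with no melting peak.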